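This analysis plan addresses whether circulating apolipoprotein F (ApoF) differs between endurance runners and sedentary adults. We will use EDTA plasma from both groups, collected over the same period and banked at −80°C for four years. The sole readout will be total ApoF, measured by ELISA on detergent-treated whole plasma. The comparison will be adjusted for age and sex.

Long storage of human plasma at −80°C changes where ApoF elutes on gel filtration, with less in the LDL peak and a new peak near 96 kDa. That matters when LDL-bound ApoF is wanted from samples frozen beyond two months, where the two peaks are added to give an estimate. Our readout is the total in detergent-treated whole plasma, which movement between pools does not change. We will therefore read concentrations from the standard curve, multiply by the dilution factor, and make the adjusted comparison as planned, with no peak correction.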